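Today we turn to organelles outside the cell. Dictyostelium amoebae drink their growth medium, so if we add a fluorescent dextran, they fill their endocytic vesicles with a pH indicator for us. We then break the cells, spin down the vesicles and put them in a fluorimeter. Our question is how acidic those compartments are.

Your answer depends heavily on the liquid you break the cells in. Copying cytosol with plenty of KCl sounds sensible, but on ice, without ATP, the proton pump is stalled. Cations outside probably trade places with protons inside, and nothing puts those protons back. Above something like 25 mM monovalent ions, the vesicles can drift toward neutrality and gather into clumps.

Let sugar support them instead. Use 210 mM sucrose with 20 mM HEPES, 6 mM potassium sulfate, 6 mM sodium chloride, 1 mM magnesium chloride and 1 mM fresh dithiothreitol. Reach pH 7.3 with Tris, because you already have 18 mM potassium and sodium.

Then hold that composition steady. Filter-lyse the cold cells, clear debris with slow spins up to 4,000×g, and pellet at 20,000×g for ten minutes. Resuspend with 1 mM ATP and 10 mg/ml albumin, and measure straight away. Resist lengthy purification, since ATP may not bring lost acidity back.

Laboratories do not all agree about the salt effect. Test it by swapping increasing amounts of sucrose for osmotically equivalent salt and following both pH and aggregation.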